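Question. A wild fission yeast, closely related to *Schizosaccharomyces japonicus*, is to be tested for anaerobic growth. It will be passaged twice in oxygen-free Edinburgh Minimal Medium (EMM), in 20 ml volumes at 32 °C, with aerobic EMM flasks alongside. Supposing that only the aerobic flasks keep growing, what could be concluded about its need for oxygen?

Model answer. The design uses one medium in one laboratory to judge an ability of the whole organism. A negative result from such a test confounds what the organism cannot do with what those surroundings do not support. Here the aerobic flasks show only that EMM suffices in air, so a capable anaerobe could be misclassified as an obligate aerobe.

There is reason for suspicion. *S. japonicus* itself needs no added sterols and can grow anaerobically at roughly aerobic rates in EMM at 37 °C, but failure has also been reported, without supporting data. Why laboratories differ is unknown, as is whether the relative behaves similarly.

We could therefore conclude only that the isolate fails under these conditions. To go further, test it beside *S. japonicus* at 32 °C, with and without oxygen, in both EMM and yeast extract with supplements (YES). Measure anaerobic growth after an anaerobic preculture in the same medium, and include *S. pombe*, whose sustained growth would suggest a leak. If the isolate grows in anaerobic YES and aerobic EMM, but not anaerobic EMM, report a medium-specific failure and continue in YES.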